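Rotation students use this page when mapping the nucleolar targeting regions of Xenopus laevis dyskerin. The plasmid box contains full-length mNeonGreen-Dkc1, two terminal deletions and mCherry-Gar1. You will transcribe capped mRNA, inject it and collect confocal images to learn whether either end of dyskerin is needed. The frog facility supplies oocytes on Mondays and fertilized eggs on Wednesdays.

1. Book fertilized eggs, because Dkc1 accumulates in embryonic nucleoli. Preassembled oocyte nucleoli take up Gar1 and Nhp2 but show no detectable Dkc1 or Nop10 enrichment, probably because resident cores rarely exchange.
2. Inject 100–500 pg of full-length mRNA by the two-cell stage, so protein is present as nucleoli form. Titrate downward.
3. Image after gastrulation, with Gar1 confirming visible nucleoli.
4. Score deletions only once full-length Dkc1 accumulates, since otherwise there is no targeting to lose.
5. Check a few oocytes too, because the evidence for this difference is sparse.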